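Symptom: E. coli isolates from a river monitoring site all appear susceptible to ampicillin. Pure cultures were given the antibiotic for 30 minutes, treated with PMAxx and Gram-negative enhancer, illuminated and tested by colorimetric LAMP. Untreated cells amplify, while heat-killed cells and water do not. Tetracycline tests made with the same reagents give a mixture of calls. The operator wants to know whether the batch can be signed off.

Action: Expose a known ampicillin-resistant strain to ampicillin, then compare no dye, PMAxx alone and PMAxx with enhancer. Run a susceptible strain and drug-free portions alongside it. If the exposed resistant strain loses its signal only when enhancer is present, the staining is creating false susceptibility. Hold the ampicillin results as indeterminate meanwhile.

Likely cause: Ampicillin and enhancer together can admit dye into resistant cells, possibly through sublethal wall stress, although that explanation is untested. Unexposed cells withstand the enhancer, so the usual live and dead controls look normal.

Correction: Retest using whichever treatment preserves a near-live signal in the exposed resistant strain and makes the susceptible strain negative. This is likely to be PMAxx alone. Confirm the affected isolates by broth microdilution. Make the same comparison separately for tetracycline, where removing the 1× enhancer can produce false resistance.

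Prevention: Require both drug-exposed strains to pass before releasing any batch. These effects are documented in few strains and may differ with resistance mechanism, so validate on your own isolates.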